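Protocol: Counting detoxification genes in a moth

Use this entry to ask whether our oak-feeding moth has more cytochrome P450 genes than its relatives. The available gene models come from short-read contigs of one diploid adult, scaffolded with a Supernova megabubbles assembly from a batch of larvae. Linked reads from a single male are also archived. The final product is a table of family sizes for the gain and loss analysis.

1. Run BUSCO before counting. A guide containing both haplotypes can pass them into clean contigs, falsely duplicating many or most complete BUSCOs and mimicking P450 expansion.
2. Assemble the single male and keep one pseudohap2 output, so that each locus should appear once.
3. Inspect its BUSCO duplication, half-depth regions and length against his k-mer estimate, because spare alleles can persist. If they do, use Purge Haplotigs and inspect again.
4. Rescaffold with that guide, reannotate and count, retaining depth-supported duplicates because they may be true paralogs.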